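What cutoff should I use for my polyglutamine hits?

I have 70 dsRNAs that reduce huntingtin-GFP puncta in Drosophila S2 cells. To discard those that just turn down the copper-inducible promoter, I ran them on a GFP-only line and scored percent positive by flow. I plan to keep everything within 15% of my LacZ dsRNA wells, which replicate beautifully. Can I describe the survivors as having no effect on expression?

Best answer: So far you can only say that they resemble LacZ dsRNA, whose neutrality is untested. Flies lack the bacterial gene, but a short stretch of that dsRNA can still silence a fly transcript. If this lowers GFP, every replicate shares the error, however beautifully they agree.

Call the control's fraction of neutral signal c and your allowed drop t. Your filter admits real losses up to 1 − c(1 − t). If c were 0.8, your 15% cutoff would admit a 32% loss. The warning rests on limited, qualitative evidence, and your LacZ may be fine. Here is how to tell.

First, search both strands of your actual fragment against the fly transcriptome for 19-nucleotide matches. Even one is a reason to prefer another fragment.

Next comes the experiment that matters most. Put LacZ, an unrelated control dsRNA at the same dose, and untreated cells on one plate with identical copper induction. Any induced wells without dsRNA on your old plates offer a first look. Repeat independently and calculate each control's ratio to untreated, with a confidence interval. Export per-cell intensity too, because a dimmer cell can remain inside your positive gate.

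If all three agree well within your tolerance, leave your numbers alone. If both dsRNAs are equally low, suspect a general treatment effect and keep dose-matched controls as your baseline. If only LacZ is low, replace it and multiply your hit-to-LacZ ratios by c as a stopgap. Then retest the survivors against a validated control in both the GFP and huntingtin lines, since the off-target might also alter puncta.

Finally, titrate copper to learn how much expression loss alone reduces puncta, and put your cutoff below that. Confirm survivors with non-overlapping dsRNAs, rank them by remaining expression change, and check that the calls hold against either clean control.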